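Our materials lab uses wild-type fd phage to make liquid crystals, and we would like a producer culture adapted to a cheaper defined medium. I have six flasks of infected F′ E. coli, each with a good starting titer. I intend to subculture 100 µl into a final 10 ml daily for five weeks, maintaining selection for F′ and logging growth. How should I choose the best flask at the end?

**Best answer:** The natural first choice is the fastest grower, but that flask might make no fd. Its close relative M13 can disappear from most serially diluted cultures, even with the receptor plasmid selected and an early growth benefit from infection. Incomplete inheritance is the likely cause, and growth can remain rapid afterward.

Regularly adding susceptible cells can keep M13 going. The amount fd needs in your medium is uncertain, so first try flasks receiving none, 1% and 10%.

For roughly 1%, add 100 µl of a 1:100 dilution of the uninfected parent alongside each 100 µl transfer. Raise that parent from frozen stock each time in the same medium. Correct for unequal densities using f = A/(A + E), where A counts added cells and E counts transferred cells.

Every five subcultures, place 2 µl of filtrate from each flask on a 0.7% agar overlay of the parent. PCR on negative cultures will show whether phage genes linger. Use the smallest supplement that preserves production, since unevolved cells dilute your adapted population. Finally, rank the positive flasks by plaque titer.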